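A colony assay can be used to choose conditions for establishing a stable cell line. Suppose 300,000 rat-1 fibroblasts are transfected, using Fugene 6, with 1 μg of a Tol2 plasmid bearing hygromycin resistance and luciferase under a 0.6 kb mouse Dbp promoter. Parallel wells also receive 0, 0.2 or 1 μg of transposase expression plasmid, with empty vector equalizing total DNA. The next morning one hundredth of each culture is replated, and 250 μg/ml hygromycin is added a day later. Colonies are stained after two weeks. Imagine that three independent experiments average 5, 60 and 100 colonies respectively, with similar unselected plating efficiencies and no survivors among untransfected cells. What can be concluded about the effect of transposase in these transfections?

If the apparent benefit were false, something invisible to the controls would have to add colonies only in the transposase wells. Unequal DNA delivery is one candidate, since plating efficiency does not measure it. However, total DNA and donor amount are matched, and delivery would have to differ 12- to 20-fold across three experiments, which is implausible.

Another candidate is temporary resistance from unintegrated plasmid, which untransfected cells cannot reveal. That plasmid is diluted through the many divisions needed to form a colony during two weeks of selection. The donor-only wells also share this route and yield just five colonies, including random integrants, so it cannot reasonably explain 60 or 100.

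Transposase therefore increased the yield of stably resistant colonies about 12-fold at 0.2 μg and 20-fold at 1 μg, as expected from Tol2-mediated integration. Taking one hundredth as a nominal 3,000 input cells, the yields are roughly 0.17%, 2% and 3.3%, uncorrected for overnight growth and plating efficiency. The 1 μg condition gave the most colonies, although five times the plasmid brought only about 1.7 times the yield. Either dose should serve to establish lines, with clones then screened for the desired Dbp-luciferase expression.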